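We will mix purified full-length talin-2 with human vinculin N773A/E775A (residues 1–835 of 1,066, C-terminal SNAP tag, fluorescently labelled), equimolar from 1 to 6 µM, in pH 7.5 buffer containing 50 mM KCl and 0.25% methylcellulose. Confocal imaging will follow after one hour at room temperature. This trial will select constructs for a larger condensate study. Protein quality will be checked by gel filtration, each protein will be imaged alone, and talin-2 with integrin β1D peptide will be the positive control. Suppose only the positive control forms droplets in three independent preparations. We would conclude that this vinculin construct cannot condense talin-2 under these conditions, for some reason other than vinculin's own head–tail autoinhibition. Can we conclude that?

The conclusion has two parts: that the construct fails to condense talin-2, and that vinculin's head–tail autoinhibition is not the cause.

The first part requires that droplets could have formed and been seen. Gel filtration addresses aggregation and gross degradation, three preparations guard against a bad batch, and the β1D control shows that the talin-2 can condense. That control contains no vinculin, so its droplets must be detected by some means other than vinculin's label. Condensates built with vinculin, however, should contain it and be fluorescent, and droplets excluding it should appear as dark regions against the labelled solution. Slower assembly, or assembly above 6 µM, lies outside a claim limited to these conditions.

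The second part would be doubtful for full-length vinculin, because N773A/E775A weakens the head–tail interaction without necessarily abolishing it. Here, though, the protein ends at residue 835, while the tail begins near residue 880. With no tail present, the head cannot be clamped by its own tail or by that of a neighbouring molecule, however effective the mutations are.

The truncation also removes the proline-rich linker and any tail-mediated dimerisation, so the construct might bind talin without cross-linking it. Alternatively, talin-2 might keep its vinculin-binding sites buried, or the SNAP tag and dye might interfere. Each could explain a negative result, but each is a reason other than vinculin's head–tail autoinhibition. They would matter for a claim about full-length vinculin or a particular mechanism, and the proposed statement makes neither.

The conclusion would therefore be justified as worded, and the trial can proceed as planned.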